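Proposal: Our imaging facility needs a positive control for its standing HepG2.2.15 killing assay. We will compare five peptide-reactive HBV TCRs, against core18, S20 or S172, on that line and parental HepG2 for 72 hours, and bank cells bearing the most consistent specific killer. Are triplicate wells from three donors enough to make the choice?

Review: Comparing receptors against several epitopes on a lone antigen-positive line can undervalue those whose epitope it displays poorly. Indeed, an S172 TCR may do nothing to HepG2.2.15 yet kill a line richer in envelope. That becomes an error when the silence is taken to mean that the receptor can't recognize processed antigen anywhere.

You need a control that kills HepG2.2.15 itself. Your S172 candidates may well be missed, but a receptor that works only on other targets can't do this job, so further lines couldn't change the choice.

Three donors in triplicate is reasonable. Run them on separate days, match the numbers of TCR-positive effectors, and average the wells within each donor. Bank the candidate that kills reliably in all three while sparing parental HepG2.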